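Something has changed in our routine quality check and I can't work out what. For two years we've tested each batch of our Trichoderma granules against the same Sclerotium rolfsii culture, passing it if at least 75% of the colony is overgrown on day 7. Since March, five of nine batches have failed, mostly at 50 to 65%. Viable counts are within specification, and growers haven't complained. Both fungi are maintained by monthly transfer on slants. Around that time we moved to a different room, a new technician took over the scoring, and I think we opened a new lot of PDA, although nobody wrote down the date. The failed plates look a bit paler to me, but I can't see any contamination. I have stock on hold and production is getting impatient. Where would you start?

I'd start by testing retained granules from a batch that passed before March alongside the failed batches. My best bet is that the assay has shifted, since viable counts are normal and several test conditions changed together. If the retained batch now fails too, that points to the assay, provided its count has held up. If it passes while the others fail, take a product problem seriously.

My first suspect is the room. A few degrees changes the balance between these fungi, and less light reduces Trichoderma's green sporulation, which could make plates paler and overgrowth harder to see. Put a logger beside the plates and use an incubator at the old temperature and lighting. The PDA comes next, as lot, pH and depth affect both growth and colour, so compare another lot at a fixed 20 ml per plate. Scoring is third but quickest to check. Today, have the technician and an experienced scorer read the same coded plates or old photographs, since pale overgrowth is easily missed.

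Two years of monthly transfers could also have changed either fungus. Declining Trichoderma often sporulates less, and that would be a real product fault if those slants seed production. Revive the earliest stocks you have, or obtain fresh cultures from the original source.

To settle most of this in a week, run the retained batch and two failed batches on both PDA lots, under old and current conditions, with four plates each and blind scoring. Include each fungus alone to compare growth rates. Add old versus current cultures as soon as they are ready, especially if you have no retained granules.

Keep the stock on hold meanwhile, and agree beforehand that release requires 75% with a passing reference. If batches still fail, check strain identity and production records and run a pot test, as growers' silence is weak evidence. Afterwards, freeze master Trichoderma stocks, store dried sclerotia and include a reference batch in every run.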